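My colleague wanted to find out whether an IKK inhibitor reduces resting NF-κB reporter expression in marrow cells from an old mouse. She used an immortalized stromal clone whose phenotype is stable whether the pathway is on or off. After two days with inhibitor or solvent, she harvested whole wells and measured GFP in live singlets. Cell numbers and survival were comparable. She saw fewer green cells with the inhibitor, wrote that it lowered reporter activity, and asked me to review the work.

Her interpretation is sound. I would hesitate if she were comparing primary blood stem cells across ages. There, the green fraction can drop despite increased signaling, possibly because weak activity escapes detection and the most activated cells mature out of the stem cell gate. I would then want endogenous measurements, followed by checks of inducibility and the fate of positive cells.

Her clone, however, stays the same cell type when activated, and she sampled the whole culture. There is no identity gate for green cells to leave, and the solvent wells show that resting expression is detectable.

She should finish in the normal way. Reporter-free stromal cells should define a single GFP threshold for both conditions. For each well, she should express positive cells as a percentage of live singlets, then average the technical replicates. Subtracting solvent from inhibitor within each independent run gives paired differences, whose mean and confidence interval she can report. If the reduction holds across runs, her sentence can stay as written.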